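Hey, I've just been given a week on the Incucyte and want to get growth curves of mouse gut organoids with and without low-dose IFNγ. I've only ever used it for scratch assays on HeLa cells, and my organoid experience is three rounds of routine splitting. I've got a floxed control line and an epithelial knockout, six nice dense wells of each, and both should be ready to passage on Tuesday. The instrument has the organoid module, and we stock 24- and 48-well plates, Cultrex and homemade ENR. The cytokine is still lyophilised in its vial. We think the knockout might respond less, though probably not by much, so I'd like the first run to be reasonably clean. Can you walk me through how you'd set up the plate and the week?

I'd run one 48-well plate with both lines at 0, 0.1 and 1 ng/mL IFNγ, four wells each. That fills the inner 24 wells. Scatter the conditions and fill the outer wells with PBS.

On Monday, prewarm the plate, thaw Cultrex at 4°C and check that the organoid module supports your exact plate. Confirm the IFNγ is mouse, spin the vial, reconstitute per the datasheet, and freeze single-use aliquots with 0.1% BSA at −80°C.

On Tuesday, pool two or three wells per line and break them into similarly sized fragments. Count them and seed about 50 to 100 per 15 to 20 µL dome, keeping the mix cold and resuspending often. Centre each dome carefully, since off-centre domes and bubbles spoil imaging. Set for 15 minutes at 37°C and add 300 µL ENR from one batch. Leave the cytokine out overnight, because freshly broken fragments can die at IFNγ doses they tolerate once recovered.

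On Wednesday, switch to cytokine or vehicle medium. Let condensation clear for 30 minutes, then scan every six hours, checking focus on the first scan. Refeed with fresh cytokine on Friday, switch all wells to plain ENR on Sunday, and finish on Monday. Five days of IFNγ can deplete stem cells, so four is a sensible working limit, though not a guarantee.

Plot total organoid area relative to each well's Wednesday baseline, using one analysis definition, then compare each line with its own vehicle. Check the images too, because dead organoids still count as area. A small genotype difference will need about three independent runs.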